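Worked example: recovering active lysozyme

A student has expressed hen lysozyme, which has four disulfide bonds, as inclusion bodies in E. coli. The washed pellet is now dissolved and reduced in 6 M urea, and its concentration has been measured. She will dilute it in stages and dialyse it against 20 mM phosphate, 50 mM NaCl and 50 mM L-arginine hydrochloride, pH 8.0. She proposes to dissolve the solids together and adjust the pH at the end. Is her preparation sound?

It is. The order of preparation deserves thought when a refolding recipe uses arginine free base. At 20–50 mM, the base lifts this weak phosphate buffer from pH 8 to roughly 10–10.5, and that alkalinity may help to prevent aggregation. Adjusting the pH last could then remove a benefit, so untitrated and titrated portions should be compared.

The student's reagent, however, is the hydrochloride. This salt produces no such rise, and her final adjustment has no alkaline condition to undo.

She should dissolve the phosphate, the NaCl and 10.53 g of arginine hydrochloride in about 900 mL of water, cool the solution to the dialysis temperature, adjust it to pH 8.0 and make it up to one litre. After staged dilution to no more than 0.5 mg/mL, the protein is dialysed cold for about 16 hours, then for 6–12 hours in fresh buffer. Finally, she should centrifuge the sample and measure total activity in the supernatant, since lysozyme can be soluble without being correctly folded.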